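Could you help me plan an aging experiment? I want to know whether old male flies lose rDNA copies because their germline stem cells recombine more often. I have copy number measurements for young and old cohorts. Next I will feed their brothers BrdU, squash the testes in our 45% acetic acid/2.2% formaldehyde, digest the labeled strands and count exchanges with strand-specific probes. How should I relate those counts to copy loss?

Change the fixative before collecting counts. Within minutes, 45% acetic acid can damage DNA enough to give signal without BrdU, probably by letting exonuclease attack either strand. That could mimic or hide exchanges and distort any relationship with copy loss.

Fix for 4–5 minutes in 13% acetic acid/4% formaldehyde: 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. This recipe rests on bench experience, so process unlabeled testes of both ages too. Compare exchanges with copy number only once those controls are essentially blank.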